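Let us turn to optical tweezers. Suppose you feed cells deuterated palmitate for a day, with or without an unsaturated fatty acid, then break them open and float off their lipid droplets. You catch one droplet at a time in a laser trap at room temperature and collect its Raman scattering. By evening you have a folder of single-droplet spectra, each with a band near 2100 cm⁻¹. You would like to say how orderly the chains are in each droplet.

The shape of a C–D band reflects chain conformation. Straight chains give a narrow peak, and disorder broadens it and moves it to higher wavenumber. Your standards must therefore reach the same states of order as your droplets.

You might reach for labeled palmitic acid and oleic acid. Their spectra do change with ratio, which is reassuring, but palmitate-loaded droplets can show an ordered band that those blends miss. The acids probably mix unevenly, and the liquid blends are too disordered.

So we borrow two membrane lipids, DPPC-d62 and DOPC. Prepare dried spots with zero to eight parts DOPC per part DPPC-d62, and measure them on the same spectrometer. Remove the slopes, normalize, and interpolate between ratios. Then fit each droplet as a scaled reference plus the empty-trap background and a straight baseline. The best ratio is your index of order, and palmitate-loaded droplets should look like almost pure DPPC-d62.

If one peaks lower still, call it out of range. And since the evidence comes from fixed HeLa cells, overlay your isolated droplets on the standards before trusting the numbers.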